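When the fluorescence of frozen and thawed wheat leaves fails to predict winter survival, it is tempting to blame the instrument. Often the leaves were simply collected too soon. Those picked after weeks of frost are more informative, possibly because exposure changes their photosynthetic membranes.

Likewise, poor tumour growth in mice can originate in the culture dish. Melanoma cells that were allowed to crowd turn black and establish tumours less well, probably having shifted to a more mature state. In both cases, the outcome is influenced before the formal procedure begins.

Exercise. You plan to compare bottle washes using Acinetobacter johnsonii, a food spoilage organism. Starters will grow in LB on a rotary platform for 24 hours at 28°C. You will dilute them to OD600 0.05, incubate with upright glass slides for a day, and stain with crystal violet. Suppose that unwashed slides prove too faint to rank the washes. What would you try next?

Solution. All the obvious adjustments, such as longer incubation or stronger dye, leave the preparatory growth untouched. Yet organisms do not reset on transfer, and matching their numbers does not match their condition. The starter here corresponds to the field season and the culture dish. If it leaves cells slow to attach, you might discard a perfectly useful strain.

The remedies do not transfer, since the leaves need more exposure and the melanoma cells less crowding. A better lead comes from Acinetobacter baumannii, whose unshaken starters produce much more biofilm on glass at 24 hours than shaken ones of equal OD. Whether A. johnsonii does so needs testing. Divide each of three independent cultures between a standing tube and a shaken tube, keeping age, volume and temperature equal. Dilute to 0.05, assay together, and divide the blank-corrected standing signal by the shaken one. If the ratio is consistently above one, grow every starter without agitation.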